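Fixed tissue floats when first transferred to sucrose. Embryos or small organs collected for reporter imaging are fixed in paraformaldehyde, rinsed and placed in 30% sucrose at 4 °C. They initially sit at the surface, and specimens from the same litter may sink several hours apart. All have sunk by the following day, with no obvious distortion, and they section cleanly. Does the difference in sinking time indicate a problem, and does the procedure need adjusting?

No, a difference of several hours is normal, and the procedure needs no adjustment. Fixed tissue floats because it is less dense than 30% sucrose, then sinks as sucrose diffuses in and replaces some of its water. The time this takes depends on size, shape, lipid content and any attached membranes or small bubbles, all of which vary among littermates.

Sinking is the usual sign of adequate infiltration, and preserved shape and clean sections confirm that these specimens are well protected. Those that sink early can stay at 4 °C, shielded from light to preserve fluorescence, until the whole batch is ready to embed.

Larger specimens in future collections may need two or three days, helped by gentle rocking in at least ten volumes of solution. An intermediate 15% sucrose step is only worth adding if more delicate tissue shrinks or distorts. Air-filled lung and fatty tissue may never sink, so judge those by the time taken by other specimens of similar size.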